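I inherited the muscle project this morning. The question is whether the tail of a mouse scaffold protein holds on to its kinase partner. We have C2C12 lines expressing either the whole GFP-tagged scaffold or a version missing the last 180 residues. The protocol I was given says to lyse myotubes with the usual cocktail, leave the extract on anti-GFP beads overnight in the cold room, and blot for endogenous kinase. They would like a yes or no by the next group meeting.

What would a faint kinase band tell me? The tail might be the binding site, or the tailless scaffold might have been destroyed overnight. Our cocktail leaves the proteasome largely uninhibited, and cold is no guarantee. An evening input would miss the loss, and I cannot normalize to a bait that is mostly gone.

So I will supplement the cocktail with fresh MG-132, 20 µg/mL, in all extracts and any buffer used for dilution or binding. The GFP-only control gets it too.

Support for this is slim and comes from another protein, so I will first split the extracts between drug and DMSO. I will boil samples of the entire slurry in the evening and the morning, then blot for GFP and kinase. I want morning divided by evening to be about one for each scaffold and the kinase. If it falls short, I will cut the incubation. Rescue would not prove proteasome involvement, since MG-132 also blocks calpains and some cathepsins.

The lines may also contain different amounts of kinase. My readout will be bound over input kinase, minus the GFP-only ratio, at comparable scaffold capture.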